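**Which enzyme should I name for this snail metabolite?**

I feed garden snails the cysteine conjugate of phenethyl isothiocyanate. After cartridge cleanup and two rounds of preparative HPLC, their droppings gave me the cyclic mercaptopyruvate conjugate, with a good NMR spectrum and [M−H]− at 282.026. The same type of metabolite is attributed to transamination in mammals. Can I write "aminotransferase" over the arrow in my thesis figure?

**Best answer:** That product can come from transamination, or from a 4-amino analogue that spontaneously loses its cysteine nitrogen while you purify it. Your NMR cannot distinguish those histories.

Inject fresh crude extract and look for an earlier reversed-phase peak at 281.042. Then feed conjugate made from [¹³C₃,¹⁵N]cysteine. If that peak gains four daltons while yours gains three, favor enzymes that oxidize the amino group. If it is absent even from short tissue incubations, and turnover requires a keto acid, pursue aminotransferases. The precedent is only sulforaphane in one beetle, so check your snails before labeling the arrow.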